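A parasitologist would naturally assume that DNA from an automated extraction kit is ready for PCR. Yet extracts of cat faeces can retain inhibitors that delay amplification and hide infections. Washing the faeces before extraction reduces the problem.

Sheep nasal swabs hold a similar surprise. Their purified DNA can inhibit a test for respiratory bacteria so strongly that a tenfold dilution finds more carriers than the undiluted extract. The inhibitor may be background DNA. In both cases, a supposedly purified sample brings along something that slows the detecting enzyme.

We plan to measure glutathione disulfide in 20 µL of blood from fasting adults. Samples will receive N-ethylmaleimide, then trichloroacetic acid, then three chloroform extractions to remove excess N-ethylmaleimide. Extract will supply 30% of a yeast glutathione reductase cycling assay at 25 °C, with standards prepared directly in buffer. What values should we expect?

This extract also enters an enzyme reaction in bulk, bringing whatever its preparation left behind. The reductase corresponds to the PCR enzyme, and dissolved chloroform is probably the inhibitor. Expect less than half the true values, which could make raised levels look normal. Dilution, useful for the swabs, would sacrifice scarce signal here, and we can instead avoid adding the troublesome solvent.

Dichloromethane still halves the rate, and ethyl acetate is worse than either. Octanol preserves about 95%, so proceed as follows.

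1. Shake 150 µL of acid supernatant with 750 µL of 1-octanol for two minutes.
2. Spin for 30 seconds at 10,000 × g and discard the upper layer.
3. Repeat twice, and neutralize without evaporating.
4. Calibrate with standards taken through every step.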